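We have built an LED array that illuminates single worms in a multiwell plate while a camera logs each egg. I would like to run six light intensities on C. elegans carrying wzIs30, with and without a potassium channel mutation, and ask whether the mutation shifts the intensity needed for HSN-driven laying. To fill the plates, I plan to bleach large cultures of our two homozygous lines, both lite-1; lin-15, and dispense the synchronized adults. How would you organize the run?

Supply the plates from matings, even though you will fill fewer wells. A fraction of wzIs30 homozygotes have badly developed HSNs. Such worms may respond poorly at every intensity, lowering the plateau and distorting the fitted midpoint. If the channel mutation makes that damage more likely, the curves could separate for developmental reasons, however carefully the cultures were matched.

Keep four parental lines, all lite-1; lin-15: mutant and control, each with and without wzIs30. Before each run, cross homozygous transgenic males to nontransgenic hermaphrodites of the same background. Collect fluorescent late L4 daughters, which must be heterozygous because only their fathers carried YFP. Do not expand them, as the next generation will include homozygotes.

After 24 hours on all-trans retinal, test about 20 worms per genotype at each intensity, and include wells of animals raised without retinal. Report latencies and nonresponder fractions with the curves.

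Your egg camera cannot assess neurons, so mount animals of both genotypes and inspect HSN somata, axons and vulval synapses. The effect of this damage on counts is unmeasured, so no numerical correction can replace that inspection.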